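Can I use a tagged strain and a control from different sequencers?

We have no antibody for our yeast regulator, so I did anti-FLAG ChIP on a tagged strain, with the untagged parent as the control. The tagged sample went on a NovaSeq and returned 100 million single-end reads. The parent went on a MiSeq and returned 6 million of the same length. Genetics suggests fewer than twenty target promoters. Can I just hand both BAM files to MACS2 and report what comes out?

Best answer: I would call peaks on several random subsets of the tagged library. Your untagged strain plays the role of a knockout, and it is about seventeen times shallower. MACS2 adjusts for depth, but scaling a signal is different from drawing fewer reads, and you could lose around half your sites. The cause is unsettled. Duplicate removal may cap narrow peaks while background continues to accumulate.

1. Get the fragment length, L, from strand cross-correlation.
2. Draw five subsets at up to 1.5 times the control's depth, before deduplicating. For 8 million of 100 million reads, use `samtools view -b -s 1.08 tagged.bam > sub1.bam`. Change the seed, the number before the decimal point, for each draw.
3. Call each against the parent at q = 0.05. Also call the complete library. If that finds fewer peaks, don't base your confident set on it.
4. Repeat the subset calls with `-p 0.001 --scale-to large --nomodel --extsize L`. These deliberately loose lists will be mostly noise.
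5. Put all ten pairs of loose lists through irreproducible discovery rate (IDR) analysis, and keep what consistently passes 0.01.
6. Compare the survivors with the default subset peaks. If they match, the cutoff is probably not why your list is short. If they differ, try other depths and look for stability.
7. Browse both strains' tracks near related genes, because a weak site can still escape. List anything found by eye separately.

Subsets inherit their library's artifacts, so confirm sites with an independent culture or ChIP-qPCR against the parent. With so few targets, under 1% of reads in peaks or a normalized strand coefficient below 1.05 is no reason to discard the run. Relative strand correlation tells you more.

This advice rests on one factor and an old MACS2 version, which is why step 3 includes the comparison. Scaling the control up to the whole library is untested. For balanced libraries, broad marks or thousands of sites, subsampling may just reduce sensitivity.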